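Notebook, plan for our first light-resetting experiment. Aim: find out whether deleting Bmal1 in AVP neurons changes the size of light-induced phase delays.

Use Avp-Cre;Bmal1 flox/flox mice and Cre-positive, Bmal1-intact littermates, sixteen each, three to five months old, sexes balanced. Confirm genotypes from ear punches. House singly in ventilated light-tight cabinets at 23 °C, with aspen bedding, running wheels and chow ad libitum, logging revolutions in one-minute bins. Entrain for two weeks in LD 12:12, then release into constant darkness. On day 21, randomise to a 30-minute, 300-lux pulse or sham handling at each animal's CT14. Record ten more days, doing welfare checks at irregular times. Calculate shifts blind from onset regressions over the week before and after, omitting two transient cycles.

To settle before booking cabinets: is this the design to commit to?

A running wheel tells us when a mouse starts running, and we are using that onset twice, first to place the pulse and then to measure its effect. Both uses assume that onset marks the same clock phase in both genotypes.

AVP neurons help couple the suprachiasmatic network and set its period. Removing their Bmal1 is likely to loosen that coupling, so over weeks of darkness activity may spread out, fragment or separate into drifting components. By day 21, two circadian hours after onset could fall on quite a different part of the light response curve in mutants, if we can identify onset at all.

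Now suppose the deletion leaves resetting itself intact. We could still see smaller delays because we pulsed at the wrong phase, or apparent shifts because a different bout became the scored onset. Sham handling estimates drift and disturbance, but cannot correct a mistimed pulse. Excluding unscorable animals would leave us with the mildest mutants. A longer but stable period would be harmless by comparison, since individual circadian timing and regression accommodate it.

The other concerns hold up less well. Cre-positive littermates cover effects of the driver, irregular checks avoid a daily time cue, and 300 lux for thirty minutes should produce a clear control delay. Omitting two cycles removes acute suppression of running and most transients.

I would make one change before booking: give the pulse or sham at ZT14 on the first night, two hours after the final lights-off, and keep the mice in darkness thereafter. We would then measure shifts from each animal's entrained onset to its back-extrapolated free-running onset, subtracting the sham shift for that genotype. The entrained records will also reveal any difference in starting phase. I cannot be sure how far the mutant rhythms would deteriorate, but I am fairly confident that waiting three weeks risks confusing a disorganised rhythm with altered resetting.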